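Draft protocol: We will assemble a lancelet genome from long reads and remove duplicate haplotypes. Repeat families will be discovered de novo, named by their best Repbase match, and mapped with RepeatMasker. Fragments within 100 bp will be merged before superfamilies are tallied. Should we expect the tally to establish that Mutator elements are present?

Comments: The sequences will be new, but their names will be borrowed. Anything classified by its nearest database match inherits that record's errors and passes them to all its own matches. Here one misnamed family could create an entire Mutator row. Such a row may well appear, but it would not establish presence, especially as earlier lancelet assignments lack transposase support.

Since the library's superfamily names may be false, add these steps before tallying:

1. Translate every putative Mutator consensus in six frames.
2. Compare it with trusted Mutator, hAT and P transposases, excluding the entries that supplied its name.
3. Align it to a curated Mutator catalytic domain profile, checking the three DDE residues and neighbouring conserved blocks.
4. Count validated families and list the rest separately. If none passes, report "none confirmed" and footnote the raw total.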